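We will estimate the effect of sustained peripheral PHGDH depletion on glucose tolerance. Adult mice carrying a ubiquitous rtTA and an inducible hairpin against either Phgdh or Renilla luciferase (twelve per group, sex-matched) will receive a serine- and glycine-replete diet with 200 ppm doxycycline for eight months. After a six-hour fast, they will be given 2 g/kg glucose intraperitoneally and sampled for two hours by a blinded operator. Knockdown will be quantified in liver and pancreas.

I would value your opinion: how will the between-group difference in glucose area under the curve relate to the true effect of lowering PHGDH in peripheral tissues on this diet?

I first ask what separates these groups besides peripheral PHGDH. Both have rtTA, an expressed hairpin and eight months of doxycycline, so antibiotic effects on the microbiota and mitochondria, and the general burden of hairpin expression, should largely cancel.

Knockdown in the brain would not cancel. The driver is ubiquitous, and the brain relies heavily on its own serine synthesis, so dietary serine would not necessarily protect it. But to distort this comparison, enough doxycycline would have to reach the brain to deplete PHGDH substantially and alter feeding or autonomic glucose control. Brain exposure is much lower than peripheral exposure, and these systems generally induce poorly there even at higher doses than 200 ppm. Does eight months change that? Doxycycline reaches a steady level within days, and hairpin RNA and PHGDH keep turning over, so weak induction should not accumulate into deep knockdown. I expect the brain to be largely spared, which a blot at necropsy could document.

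I also wonder about dosing glucose by body weight. If knockdown changed fat mass substantially, the heavier group would receive more glucose relative to its lean tissue. With serine and glycine supplied and depletion starting in adulthood, I have no good reason to expect a large divergence. A difference of a few percent would matter little, and the dosing weights will reveal anything larger.

I therefore expect the between-group difference in area under the curve to be a fair estimate of the true effect, without material inflation or masking. It applies to the degree of peripheral knockdown you achieve, across all responsive tissues, under an intraperitoneal challenge. The difference may well be small because the diet supplies serine and glycine, but that would be a valid answer for this diet, and I would run the study as planned.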